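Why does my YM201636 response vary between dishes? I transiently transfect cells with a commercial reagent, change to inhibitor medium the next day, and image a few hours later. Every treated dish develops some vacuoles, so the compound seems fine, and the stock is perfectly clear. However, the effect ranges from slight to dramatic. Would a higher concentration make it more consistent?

Vacuoles tell you that some inhibitor is active, but they cannot confirm that the whole dose stayed dissolved. HeLa cells, for instance, show mild vacuolation after four hours at just 100 nM. YM201636 can precipitate when it meets transfection reagent, and your one medium change may leave a different amount of residue in each dish. The stock would still look perfect.

Before going higher, **wash at least three times with warm, drug-free complete medium**. For a 35 mm dish, add roughly 2 mL, rock, and aspirate each time, never letting the cells dry. Do this for the controls too, and do it even though you transfected yesterday. Then add inhibitor made up in fresh medium and start the clock.

Just after dosing and again before imaging, look for particles that are absent from a transfected vehicle dish. Also split one batch of drug medium between mock-transfected and untransfected cells. Precipitate or a weaker mock response calls for more washing. Those checks matter because the evidence is a bench observation, and the range of reagents affected is unknown.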